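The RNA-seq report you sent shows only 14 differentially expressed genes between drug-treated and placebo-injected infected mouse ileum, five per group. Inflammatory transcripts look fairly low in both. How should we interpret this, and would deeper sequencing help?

My best guess is that there was little inflammation for the drug to suppress, because the infection was mild, sampling missed its peak or the vehicle damped it. That would leave efficacy untested. Deeper sequencing is unlikely to help if you have roughly 20 million assigned reads per sample.

Check the placebo animals' pathogen burdens, weights and histology first, then compare Lcn2, S100a8, Nos2 and Tnf with uninfected ileum by qPCR. If the placebo mice resemble uninfected ones, pilot the inoculum and timing before repeating.

Also check what the placebo contained. Repeated DMSO/PEG400 injections can lower ileal inflammation and bacterial burden in both groups, masking a drug effect. This may not hold in every model, so if you used that mix, pilot it against saline in infected mice. If it suppresses disease, try aqueous cyclodextrin, checked the same way.

If the placebo mice were clearly inflamed, variation may be hiding an effect. Ileal disease is patchy, and Peyer's patches can dominate a sample. Look for clustering by cage, sex or batch on a PCA plot, and check whether Cd19 and Ms4a1 vary widely. Adjust for batch where possible and run gene set enrichment on the full ranked list, which can reveal modest, coordinated shifts. If infection was robust and replicates are tight, the drug probably did little here, so check tissue exposure.

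Treat the 14 genes as leads, confirming that no single mouse drives them. Next time, I'd spend the money on eight to ten mice per group across several cages, including infected saline and vehicle groups, plus uninfected controls with and without drug. Take the same segment each time and keep adjacent tissue for histology.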